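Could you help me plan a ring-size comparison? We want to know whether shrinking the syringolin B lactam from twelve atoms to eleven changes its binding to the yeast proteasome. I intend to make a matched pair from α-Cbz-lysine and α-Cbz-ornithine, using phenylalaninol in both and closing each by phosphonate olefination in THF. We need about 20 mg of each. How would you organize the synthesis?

For the lysine compound, install 2,4-dimethoxybenzyl (Dmb) on the ε-nitrogen. Closure then gives about 80%, around four times what your unmodified chain would deliver. Avoid the phenylalaninol nitrogen, because Dmb there keeps this ring from forming. Neither effect is established for an 11-membered ring, so ornithine needs its own check.

1. Reductively aminate the lysine side chain with 2,4-dimethoxybenzaldehyde and NaBH₃CN. Follow with diethylphosphonoacetyl imidazolide, then couple phenylalaninol using PyAOP.
2. Oxidize with Dess-Martin periodinane, and add the aldehyde slowly to Zn(OTf)₂, TMEDA and triethylamine in THF, to about 5 mM.
3. Make the ornithine chain without Dmb and try closing a little. If it closes well, carry on with it.
4. If it closes poorly, prepare the version with Dmb on the side-chain δ-nitrogen and cyclize both in parallel on a small scale.
5. Quantify cyclic monomer by crude NMR against an internal standard, using LC-MS to tell it from dimer.

Scale up the Dmb-bearing ornithine route if it gives clearly more monomer, and otherwise make your 20 mg without it.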